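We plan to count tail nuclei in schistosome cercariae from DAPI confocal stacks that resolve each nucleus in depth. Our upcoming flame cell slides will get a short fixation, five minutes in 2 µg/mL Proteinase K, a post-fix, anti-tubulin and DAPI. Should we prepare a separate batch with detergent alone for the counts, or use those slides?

Overlapping nuclei are the obvious worry, but your stacks separate them.

The subtler issue is counting after a digestion, which can remove more than intended and distort any tally that relies on the lost material. Protease applied to leaky bacteria, for instance, destroys internal proteins, which are then mistaken for surface ones.

Your slides may well suffer losses too. This treatment often erases neural tubulin labeling while leaving flame cells bright, and it impairs synapsin staining, probably by digesting the epitope. A synapsin study would need 2 hours in 4% formaldehyde and 20 minutes in 1% SDS in PBS, without protease.

Your count, however, relies on DNA, which Proteinase K doesn't cut. A neuron that loses its tubulin signal still contributes its fixed nucleus. Use the flame cell slides and count in the DAPI channel.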